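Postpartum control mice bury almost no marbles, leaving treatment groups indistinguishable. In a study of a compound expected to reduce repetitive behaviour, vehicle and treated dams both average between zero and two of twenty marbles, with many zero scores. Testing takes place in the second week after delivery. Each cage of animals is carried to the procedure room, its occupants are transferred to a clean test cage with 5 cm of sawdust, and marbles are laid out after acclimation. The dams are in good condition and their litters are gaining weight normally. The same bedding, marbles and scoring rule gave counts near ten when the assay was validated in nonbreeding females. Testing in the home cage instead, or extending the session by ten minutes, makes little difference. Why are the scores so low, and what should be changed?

The likeliest cause is that the pups are going into the test cage with their mother. If all the occupants of each cage are transferred, the dam is tested with her litter, which can nearly abolish burying in a home or a clean cage. This would explain why the assay worked in nonbreeding females and why neither the home cage nor extra time helps. Confirm with whoever does the transfers, and check any recordings for time spent gathering, nursing and huddling over the pups.

Test each dam alone. Leave the litter in its home nest, kept warm and in another room so that she cannot hear the pups calling. Let her acclimate alone for 30 minutes in a test cage with 5 cm of level sawdust, then add 20 marbles for the validated duration, usually 20 to 30 minutes. Healthy pups of this age tolerate that separation well. Keep postpartum day, litter size, time of day and separation time the same across groups. Report the outcome as burying during pup separation, which may differ from baseline behaviour.

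Before using more compound, test six to eight untreated dams both with and without their litters, on different days in counterbalanced order, and run a few nonbreeding females alongside. If counts rise well clear of the floor when the dams are alone, the problem is solved, even if they fall short of ten. Size the study from the separated dams' mean and SD, and choose doses in dams too, since lactation may alter drug sensitivity. If dams stay low while nonbreeding females reach about ten, check that the pups are out of earshot, then consider that lactating females of your strain may simply dig little. If both are low, look for a change in the room or handling. Should untreated dams bury well but vehicle dams not, examine the vehicle and injection procedure.

If dams bury little even alone, or the pups must stay, use digging time from video or validate nestlet shredding, bearing in mind that shredding also reflects maternal nest building and that either measure needs checking for its own floor. Testing after weaning is another option if lactation is not central to the question. The existing results say little about efficacy, because controls at this floor leave no room to detect a reduction.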